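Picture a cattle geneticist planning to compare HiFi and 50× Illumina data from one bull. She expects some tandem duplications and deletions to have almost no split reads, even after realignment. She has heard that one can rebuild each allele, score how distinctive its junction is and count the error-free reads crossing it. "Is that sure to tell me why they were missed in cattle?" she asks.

It is not guaranteed, because the pattern behind it is established only for isolated, cleanly assembled human variants. Supported variants from her own bull provide the check, as the following reasoning shows.

Suppose that W read-length windows cross an allele's breakpoints, and D of them align better to the reference with the variant introduced than without it. Expected support is then ES = D/W. This describes what perfect reads could reveal.

Sequencing supplies some number C of error-free reads from those windows. If they are spread evenly, about C × ES are both correct and informative. That product can be small because either factor is small, so a missing signal cannot identify its own cause. In human Illumina data, about three quarters of unsupported tandem duplications have distinguishable junctions, and C is usually what falls short. Depth cannot estimate C, since it also counts faulty reads and reads beside the junction.

Both factors depend on knowing the allele, as a consensus error would disqualify correct reads. She should therefore proceed in this order.

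1. Choose a few dozen variants with under five supporting reads, plus supported controls, all over 4 kb apart.
2. Cluster HiFi reads on summed insertion and deletion lengths, using indels of 10 bp and up. Assemble the best size match in SPOA with 2 kb flanks.
3. Demand exactly one structural variant of 50 bp or more, within 100 bp of the expected size. Also demand at least three fully spanning reads below 0.1% error with no indel above 10 bp, and one haplotype free of calls against the consensus.
4. Align all breakpoint windows to both versions of the reference to calculate ES.
5. Map the short reads to the allele with BWA-MEM, and obtain C by counting breakpoint crossings without mismatches or indels.
6. Compare both values with the controls, separately for deletions and duplications, to see which sets the misses apart.

Where ES is under 0.3, she should turn to longer reads. Where it reaches 0.5 but C falls well below the controls, she should recheck the allele and then seek noisy, absent or mismapped reads. Where both are high, she should start with aligner and caller thresholds.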